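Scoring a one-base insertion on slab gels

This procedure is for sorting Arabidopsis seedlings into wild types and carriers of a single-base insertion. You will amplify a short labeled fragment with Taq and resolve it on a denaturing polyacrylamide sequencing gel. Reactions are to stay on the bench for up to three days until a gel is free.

Scoring stored reactions at face value might turn wild types into mutants. Taq keeps acting after cycling, lengthening susceptible Y43CS Y-STR fragments by about one base, partly under refrigeration and completely within days at room temperature. It may append a second untemplated base or finish normal A-tailing.

1. Stabilize reactions immediately to prevent growth, using −20°C, about 3 mM EDTA, or three volumes of formamide.
2. Compare fresh and bench-stored wild-type product to learn whether this amplicon shifts.
3. Meanwhile, choose formamide for all seedling reactions, since it also suits denaturing gels.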